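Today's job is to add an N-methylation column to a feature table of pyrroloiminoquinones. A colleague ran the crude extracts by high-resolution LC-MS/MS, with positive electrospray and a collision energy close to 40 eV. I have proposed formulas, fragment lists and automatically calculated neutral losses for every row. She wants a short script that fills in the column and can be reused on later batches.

Filtering the neutral losses for 15.0235 or 16.0313 would take one line, but it would also collect compounds without any methyl. This ring system apparently rearranges to release •CH₃ and CH₄, so my script needs evidence that the intact molecule has an additional carbon.

I will correct the mass bias using known compounds, then group rows by class, using HCN and CH₃NO losses for unbranched makaluvamines and m/z 211.04 for tsitsikammamines. The central test is whether both precursor and core fragments sit 14.0157 Da above their unmethylated counterparts. The respective fragment pairs are 188.0818/202.0975 and approximately 145.03/159.05. Each retained bromine needs a 77.9105 Da offset, and possible O-methyl, S-methyl or side-chain carbons need manual review.

The column needs three values. Consistent shifts or an N-methyl reference match earn "putative N-methyl". Corresponding evidence for a methyl-free compound earns "putatively unmethylated", regardless of losses. The default is "unassigned".

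These rules have not been validated, so I will ask her to inject makaluvamines I and A as negative and positive controls.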